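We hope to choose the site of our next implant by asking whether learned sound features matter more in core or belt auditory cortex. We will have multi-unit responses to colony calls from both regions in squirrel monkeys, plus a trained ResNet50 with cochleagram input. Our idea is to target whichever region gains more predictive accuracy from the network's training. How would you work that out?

Settle the untrained reference first, because both regional gains depend on it. With your architecture and species, shuffling trained weights gives lower scores than initializing anew, and calls are where it does particular harm. That deficit would be added to your gains, and you cannot assume it will cancel between regions. This is known for your kind of model, though not established for networks generally.

1. Generate the ResNet50 from its default settings, leaving out all learned weights, biases and normalization statistics. I would use several seeds.
2. Give every network identical fixed preprocessing and the same cross-validated, time-lagged ridge readout.
3. At each site and layer, subtract the mean default-initialized score from the trained score.
4. Show a linear cochleagram model for each region too. Use 211 filters across 50 to 8000 Hz and 87.5% overlap, downsampled to 20 Hz.

Compare core and belt on the differences from step 3. Target the region with the reliably larger gain, or choose on surgical access if they tie.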